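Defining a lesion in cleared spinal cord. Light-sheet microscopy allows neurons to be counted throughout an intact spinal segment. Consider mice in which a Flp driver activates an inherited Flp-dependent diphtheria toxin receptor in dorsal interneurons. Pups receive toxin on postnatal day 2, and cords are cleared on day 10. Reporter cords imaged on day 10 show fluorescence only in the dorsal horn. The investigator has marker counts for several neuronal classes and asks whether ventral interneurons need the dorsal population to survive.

The usual approach is to take the day 10 reporter volume as the outline of the lesion and call any loss outside it secondary. This can underestimate direct killing. Flp, like Cre, changes DNA permanently, but the resulting fluorescence need not stay detectable, and very little receptor makes a cell vulnerable. A population that was dim at injection and dark at collection may be heavily depleted. Five steps address this, of which the first two matter most.

First, image reporter cords on day 2, when toxin is given. Include the ventral horn and connected regions, and list even faintly labeled populations as possible targets. Check conventional sections too, since clearing can weaken fluorescence. Labeling indicates risk but does not guarantee death.

Second, collect cords every day until day 10 and stain for dying cells and accumulating microglia. Unintended death can stay modest for days, peak around five or six days after dosing, and subside a day later. Sampling only the beginning and end could miss it.

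Third, count survivors across all laminae in sampling volumes of fixed size. For each class, report 100 × ablated count / control count, using toxin-treated Flp-negative littermates. Select specificity controls from classes that were unlabeled on day 2.

Fourth, remove the dorsal population without the driver, for example by targeted electroporation of the receptor followed by the same toxin schedule. Ask whether the ventral deficit appears again.

Fifth, ablate any unintended population alone. Attribute the deficit to the dorsal cells when the fourth step reproduces it and the fifth does not.

The timing given here rests on limited evidence from one Cre driver in newborn brain, so the daily series must establish it for spinal cord. Why such labeling fades is unknown, and death in a faintly labeled population may reflect lost connections as well as direct killing.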